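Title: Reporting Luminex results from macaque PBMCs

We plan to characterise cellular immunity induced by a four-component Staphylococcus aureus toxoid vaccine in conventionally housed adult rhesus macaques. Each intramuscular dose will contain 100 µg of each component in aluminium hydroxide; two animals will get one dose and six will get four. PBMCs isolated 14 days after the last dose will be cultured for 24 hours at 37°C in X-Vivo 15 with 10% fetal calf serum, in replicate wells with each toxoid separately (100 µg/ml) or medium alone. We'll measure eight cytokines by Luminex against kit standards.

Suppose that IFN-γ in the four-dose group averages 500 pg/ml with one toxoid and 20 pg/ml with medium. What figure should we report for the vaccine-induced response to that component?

You cannot report a vaccine-induced figure from this design. Subtraction gives 480 pg/ml, which you can report only as net toxoid-stimulated IFN-γ in vaccinated animals.

The medium wells tell you what the cells release without stimulation. To credit the difference to vaccination, you would need to know that the same toxoid elicits almost nothing from these animals before they are vaccinated, and that is an unsafe assumption here. Conventionally housed adult macaques commonly carry or have encountered S. aureus, so they may already have memory T cells against its toxins. Also, 100 µg/ml is a high stimulating concentration. Trace bacterial contaminants could drive innate cytokine release, and if this component derives from a superantigen, slight residual activity could activate many T cells. These routes could plausibly produce hundreds of pg/ml within 24 hours. They all act in the toxoid wells, so subtracting medium does not remove them.

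The two single-dose animals cannot supply the baseline, since they are also vaccinated. The vaccine's contribution could be nearly all of the 480 pg/ml or almost none of it.

Collect PBMCs from every animal before the first dose, freeze the pre- and post-vaccination cells identically, and test them together with the same toxoid lot. Add an alum-only group if you can. For each animal, calculate toxoid minus medium after vaccination, subtract the corresponding pre-vaccination value, and report the mean paired increase with its confidence interval.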